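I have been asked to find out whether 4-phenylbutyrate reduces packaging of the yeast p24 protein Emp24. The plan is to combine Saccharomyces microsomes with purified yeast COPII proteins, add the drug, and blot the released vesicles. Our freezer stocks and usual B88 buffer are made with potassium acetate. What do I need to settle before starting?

I should set this up in chloride, from the last microsome wash onward. My question concerns the Sec24 B site, and B88 would surround it with over ten times more acetate than drug. In human Sec24a crystals grown in 500 mM acetate, acetate occupies the very arginines that bind the drug and p24-type signals. Competition during budding is only a possibility, and the structure is not of yeast Sec24, but I have no grounds to treat yeast as exempt. Glutamate is also a carboxylate, so I won't assume it is safe.

I'll start with 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2 for the final wash and reaction, and exchange the coat stocks into 500 mM NaCl. Chloride supports Sec24d budding from CHO cells, though it has not been tested head to head with acetate. For my microsomes, I'll first confirm that release depends on added coat.

Then I'll compare 10 mM sodium 4-phenylbutyrate with 10 mM NaCl, normalizing Emp24 to a cargo that yeast Sec24 captures outside the B site. I'll make the KCl buffer first.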